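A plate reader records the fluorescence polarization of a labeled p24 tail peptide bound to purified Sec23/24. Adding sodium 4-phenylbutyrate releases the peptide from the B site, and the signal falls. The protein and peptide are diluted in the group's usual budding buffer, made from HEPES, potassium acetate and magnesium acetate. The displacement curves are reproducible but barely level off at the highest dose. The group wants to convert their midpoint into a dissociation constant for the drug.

Polarization reports peptide occupancy, which depends on everything that binds the site. The B-site arginines recognize carboxylates, so there are three ligands here: peptide P, drug D and acetate A.

Assume simple competition, with free concentrations and dissociation constants Kp, Kd and Ka. Relative to empty protein, the bound states have weights p = [P]/Kp, d = [D]/Kd and a = [A]/Ka. Thus:

Peptide occupancy = p/(1 + p + d + a).

Occupancy halves when d = 1 + p + a, giving:

IC50 = Kd × (1 + p + a).

With trace peptide and little ligand depletion, the midpoint is Kd × (1 + [A]/Ka). Acetate therefore both lowers starting occupancy and makes the drug appear weaker. Because Ka is not established, you cannot calculate the bias away.

Instead, make [A] zero. Use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, exchange protein and peptide stocks into chloride, and balance the drug's sodium with NaCl. Remeasure Kp there, then calculate Kd = IC50/(1 + p). A parallel acetate titration at equal ionic strength will show how large the bias was.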